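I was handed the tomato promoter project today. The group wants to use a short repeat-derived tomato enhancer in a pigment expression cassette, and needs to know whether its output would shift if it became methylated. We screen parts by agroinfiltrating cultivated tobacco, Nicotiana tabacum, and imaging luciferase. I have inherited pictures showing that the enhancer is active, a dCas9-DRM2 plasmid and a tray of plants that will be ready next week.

My first thought is to aim DRM2 at it and watch the signal. But that assumes the T-DNA stays unmethylated. In N. benthamiana, a reporter can act as if the leaf has already methylated it, and tobacco might do likewise. The brightness in these pictures could even depend on methylation. DRM2 would then change nothing, and I would wrongly pass the part as insensitive. Above all, I need a demethylase.

I will keep the enhancer upstream of a minimal promoter and luciferase, since it may give no signal alone. I want a guide in the middle and one at each end, infiltrated separately, because an editor may reach only nearby cytosines.

Each guide, and a scrambled one, gets three partners: dCas9 carrying the human TET1 catalytic domain, the dead TET1 fusion, and bare dCas9. DRM2 and dead DRM2 stay in, as this enhancer might escape host methylation. I also need the minimal promoter alone and a known methylation-independent element, and neither should move.

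I will compare patches within leaves, dividing the targeting/scrambled ratio for active TET1 by that for dead TET1 to get R. Then I will test log R against zero across plants. R under one says methylation supports the enhancer, and R over one says it represses it. DRM2 reads the opposite way. If dead TET1 or bare dCas9 produces a similar shift, I will suspect binding.

The evidence behind my worry is slim and indirect, and I have no effect size to plan around. I will therefore bisulfite sequence the reporter from scrambled and targeted patches. A high baseline favors the TET1 test, and a low one favors DRM2. Unchanged methylation makes any null uninformative.

If tobacco looks saturated, I will integrate the enhancer ahead of an aureobasidin A resistance gene in Saccharomyces cerevisiae and express dCas9-MQ1(Q147L). I will compare targeting and scrambled growth across at least eight colonies and check reversal with methylation inhibitors. A negative there cannot clear the part, since yeast lacks plant regulators.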